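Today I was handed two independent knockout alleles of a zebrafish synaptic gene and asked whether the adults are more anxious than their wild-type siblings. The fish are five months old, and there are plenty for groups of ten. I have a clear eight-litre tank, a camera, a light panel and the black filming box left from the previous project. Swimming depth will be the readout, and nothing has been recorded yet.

I should film both alleles and their siblings out in the room as well as inside the box. The box alone is tempting, but its shelter could wipe out even severe bottom-dwelling. It still earns its place, because some mutants crowd the surface only when enclosed. Piloting with wild types would not choose between the setups, since they may look the same in each.

For open sessions, I will put the uncovered tank on the central table under about 400 lux, with the panel 40 cm behind it. Box sessions get steady overhead light of similar brightness and the same water depth. Each shoal is used once, with five minutes of settling and ten of filming.

I will average top, middle and bottom occupancy by shoal, calculate mutant minus sibling in each setup, and subtract the boxed difference from the open one. I can answer no only if both setups exclude a meaningful effect.

Support for this comes from a single laboratory, so I will cross-check any hit with single-fish novel tank tests and rule out poor endurance.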